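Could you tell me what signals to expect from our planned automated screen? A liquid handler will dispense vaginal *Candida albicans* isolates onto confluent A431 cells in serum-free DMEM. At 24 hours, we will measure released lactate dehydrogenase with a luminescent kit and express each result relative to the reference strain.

The isolates may read near background even with a bright reference, although such failures are anecdotal. Vaginal isolates can filament poorly in shaken, serum-free DMEM, whereas most filament in buffered RPMI-1640.

If your cells tolerate it, start with serum-free, phenol red-free RPMI at one yeast per 100 cells for 24 hours. Expect mostly a tenth to a third of reference damage.

First run five isolates and the reference in both media, adding a higher dose and each medium's uninfected and lysed controls. Keep DMEM if signals are clear and rankings agree. If only RPMI detects the isolates, screen in RPMI.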